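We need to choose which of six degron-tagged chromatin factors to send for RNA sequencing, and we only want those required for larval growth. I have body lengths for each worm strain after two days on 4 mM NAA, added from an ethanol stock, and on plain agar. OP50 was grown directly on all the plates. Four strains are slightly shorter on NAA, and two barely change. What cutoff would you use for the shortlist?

Repeat the growth assay on both water-dissolved K-NAA and IAA before setting any cutoff. Include untagged worms throughout, with plain controls for K-NAA and matched ethanol controls for IAA. At 4 mM, NAA from ethanol can thin the lawn, as IAA does, so your shorter worms may just be underfed. Evidence for this is limited, so compare lawns and supply equal amounts of concentrated bacteria if they differ. Retest the two apparent negatives too, because phenotypes can depend on the auxin and neither is consistently stronger. Shortlist strains that shorten clearly more than untagged worms on either compound.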